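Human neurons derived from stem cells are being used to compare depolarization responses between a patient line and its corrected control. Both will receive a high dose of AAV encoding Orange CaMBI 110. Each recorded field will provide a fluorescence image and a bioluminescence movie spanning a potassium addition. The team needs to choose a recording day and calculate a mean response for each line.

Most people would wait a week, reasoning that more sensor makes more light. That assumes the sensor stays functional. Overexpressed Orange CaMBI 110 forms puncta, leaving cells fluorescent but barely luminescent and unresponsive.

Define each cell's response as L(t)/B(t) − 1, where L is background-subtracted light and B is the decaying baseline fitted to unstimulated frames. Suppose a fraction f of N cells is punctate, and diffuse cells average a response r. The overall mean is then approximately (1 − f)r + f × 0 = (1 − f)r. If half are punctate, the apparent response halves, and unequal fractions can mimic a difference between lines.

Excluding punctate cells by appearance, before seeing responses, removes this dilution. However, only N(1 − f) cells remain, so you must also record while f is small.

Plan provisionally for day 4, since aggregation can be extensive by day 5. That timing is weakly supported and may differ in these neurons, so measure f daily from day 3. Record once diffuse cells in a sister dish brighten measurably with potassium, and report f for each line. If puncta dominate, start afresh with earlier imaging or less virus.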